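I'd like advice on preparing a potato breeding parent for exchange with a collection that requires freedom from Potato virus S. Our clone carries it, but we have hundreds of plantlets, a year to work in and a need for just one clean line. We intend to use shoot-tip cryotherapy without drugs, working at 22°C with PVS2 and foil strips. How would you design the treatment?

You need a single treatment to keep some cells alive and kill others right beside them. In such work it is tempting to settle on whatever gives the most survivors, yet those conditions probably let the unwanted cells through as well. For you, a PVS2 time chosen for good regrowth would probably preserve infected tissue near the meristem, and the resulting lines would be refused.

The way out, on the sparse evidence available, is to prolong PVS2 treatment until a mere 3–5% of frozen tips produce shoots. You cannot get the same effect by depressing regrowth with a short exposure, by stopping at moderate overexposure, or by skipping the freeze.

Preculture 1 mm tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours. Compare 120, 135 and 150 minutes of PVS2 to find your clone's time, then treat well over 180 tips. Freeze them for an hour, thaw in 1.2 M sucrose prewarmed to 40°C, and recover them. Before shipping, require negative RT-qPCR results at three months and after a further three in the greenhouse.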